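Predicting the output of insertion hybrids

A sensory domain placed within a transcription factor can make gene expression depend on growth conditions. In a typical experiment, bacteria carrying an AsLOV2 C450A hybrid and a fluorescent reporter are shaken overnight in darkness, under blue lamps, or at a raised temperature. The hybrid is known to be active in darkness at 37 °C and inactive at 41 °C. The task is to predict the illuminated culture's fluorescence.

A quick answer would put the illuminated culture level with the dark one, and could overestimate its output tenfold or more. Although C450A prevents the normal photoadduct, prolonged illumination can still bring about a lit-like state, probably by reducing the flavin.

Begin with duration as well as brightness, using dose = irradiance × time. A modest 6 W/m² sustained for 16 hours supplies about 350 kJ/m². For comparable blue exposures, predict low output, with the heated culture as a rough guide. For moments of room light before reading, predict little change.

To verify this, grow dark and illuminated cultures at a measured 37 °C and another dark culture at 41 °C. Express fluorescence per unit density and divide the 37 °C dark value by each of the others. An insert-free control should stay high, while the hybrid should approach the background of an effector-free strain.

The evidence covers a narrow range of bacterial constructs and gives no threshold. Other hosts, architectures and pulse schedules require their own exposure series.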